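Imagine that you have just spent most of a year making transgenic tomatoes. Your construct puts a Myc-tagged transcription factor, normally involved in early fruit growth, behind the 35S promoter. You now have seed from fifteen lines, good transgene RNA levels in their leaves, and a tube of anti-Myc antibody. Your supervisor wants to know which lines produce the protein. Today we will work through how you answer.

Most of you would reach for a leaf. But the promoter only drives transcription, and each tissue determines how long the protein survives. A transcription factor can be cleared from leaves, apparently by the proteasome, while building up in the organ where it normally works. Your biggest decision is what to harvest.

So begin with the native gene. Consult an expression atlas, or run qPCR across wild-type organs, and find where and when it peaks. Suppose that is the ovary just after flowering. You collect ovaries at that stage, even though it means waiting. If it is the shoot apex, raise extra transgene-positive siblings, because dissection destroys the shoot.

Next, run a small pilot with that tissue beside leaves, and include both from nontransgenic plants. Add transiently transfected protoplasts to show that detection works. Be careful with that lane. Those cells probably receive so much plasmid that production outruns destruction, so their band cannot justify sampling leaves from stable plants.

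What if you find RNA and no protein? Harsher buffer will not bring back something destroyed before harvest. You must intervene in living cells. Make leaf protoplasts from the stable line, give half 50 µM MG132 and half DMSO alone, and extract at zero, two and four hours. A band that emerges only with the inhibitor points toward proteasomal turnover.

Now screen all fifteen lines in the tissue that worked, at the same stage. Nobody throws away a line over an empty leaf lane.

Finally, ask whether the fusion functions. A tag can weaken a perfectly detectable protein, so complement a mutant or compare with an untagged construct.

This advice rests on sparse, qualitative evidence, and it does not promise that darker bands mean stronger phenotypes. Your pilot is the check for your own factor. If leaves show it reliably, go ahead and use them.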